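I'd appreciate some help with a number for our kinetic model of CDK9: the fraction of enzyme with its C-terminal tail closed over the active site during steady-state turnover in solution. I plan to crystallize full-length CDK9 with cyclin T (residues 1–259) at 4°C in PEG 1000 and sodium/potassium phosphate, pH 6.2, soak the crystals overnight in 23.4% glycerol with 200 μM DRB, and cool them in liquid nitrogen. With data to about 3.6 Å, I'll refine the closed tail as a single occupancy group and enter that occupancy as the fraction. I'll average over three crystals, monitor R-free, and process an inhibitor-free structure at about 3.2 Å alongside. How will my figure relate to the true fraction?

Your figure will have no dependable relationship to the true fraction, so don't enter it in the model. It describes a cooled, DRB-bound lattice at pH 6.2, whereas during turnover the enzyme cycles through ATP, substrate and product complexes. DRB may itself stabilise the closed tail, and crystal contacts can favour either state. At 3.6 Å, occupancy also trades off against B-factors, so it is poorly determined even for the crystal. Three crystals share these biases, and the inhibitor-free structure is not turning over either.

Measure closure in solution with ATP and substrate present, for example by calibrated single-molecule FRET. Until then, treat the fraction as unknown and test the model's sensitivity to it.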